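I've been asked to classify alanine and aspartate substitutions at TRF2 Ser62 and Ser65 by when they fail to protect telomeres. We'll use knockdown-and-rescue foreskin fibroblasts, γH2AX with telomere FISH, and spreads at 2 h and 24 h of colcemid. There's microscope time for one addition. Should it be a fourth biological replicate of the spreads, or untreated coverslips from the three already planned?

With spreads alone, I'd be dating damage by a clock whose parts I'm modifying. If a modification makes the clock run fast, events get assigned to the wrong period, and replication only makes that assignment more precise.

My clock is the four hours or so that arrested telomeres normally stay protected. It's the sole reason for treating 2 h foci as carried in from interphase. Some Ser62 mutants apparently shorten it, whereas the Ser65 phosphomimetic still needs long arrest. No allele can vouch for its neighbour, and I could end up claiming an interphase function that Ser62 doesn't have.

I'll take the coverslips and count 45 interphase nuclei per replicate for all four mutants, plus control, vector and wild-type rescue. Those last three must show that knockdown produces nuclear foci and rescue removes them. Each mutant then gets three differences from wild-type rescue, one per assay. A nuclear excess leaves inheritance possible. Normal nuclei with raised 2 h counts will put that allele down as probably accelerating mitotic deprotection.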